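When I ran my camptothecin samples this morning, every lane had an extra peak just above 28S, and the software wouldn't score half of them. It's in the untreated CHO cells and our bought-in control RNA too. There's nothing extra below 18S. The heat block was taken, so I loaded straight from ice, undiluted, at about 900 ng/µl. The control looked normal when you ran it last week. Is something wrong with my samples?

Your samples are very probably fine. A peak just above 28S is typical of RNA that hasn't been denatured, because folded or aggregated rRNA migrates more slowly. Its appearance in the previously normal control points to today's loading, and argues against camptothecin or genomic DNA. Overloading probably contributed, since 900 ng/µl is well above the 500 ng/µl limit of a Bioanalyzer Nano chip, if that's what you used.

For the rerun:

- Dilute an aliquot of each sample and the control to 100 to 200 ng/µl in nuclease-free water.
- Heat 3 to 5 µl at 70°C for two minutes. A thermocycler works well when the block is taken.
- Put the tubes straight on ice, spin briefly and load 1 µl.
- If you have a spare well, include diluted but unheated control to see whether heating was what mattered.

The peak should disappear and the scores return, as unexpected signals make the software withhold a RIN. If it persists in the heated control too, use fresh gel-dye mix and marker, and clean the electrodes. If it remains only in your CHO preps, try DNase on one aliquot.

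You can override the flags to get scores from today's run, but I'd use the rerun for any comparison between doses, because the extra peak and overloading distort both the RIN and the 28S/18S ratio.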